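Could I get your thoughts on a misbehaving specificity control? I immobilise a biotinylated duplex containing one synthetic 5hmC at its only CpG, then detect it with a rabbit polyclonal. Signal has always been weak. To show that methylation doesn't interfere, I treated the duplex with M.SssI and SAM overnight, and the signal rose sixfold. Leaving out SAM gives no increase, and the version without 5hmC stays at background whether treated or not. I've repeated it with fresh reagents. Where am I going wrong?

Your technique is probably fine, but the control changes the site you're detecting. A CpG has a cytosine on each strand, and yours starts with 5hmC opposite an unmodified C. M.SssI can methylate that C, creating a 5hmC/5mC site, which your antibody probably binds better in duplex DNA. That fits the weak starting signal and the SAM requirement, while the blank methylated control argues against recognition of 5mC alone.

The cleanest test needs no enzyme. Order the complement with C, 5mC or 5hmC at the CpG, and anneal each to your existing biotinylated strand. Include unmodified and symmetrically methylated duplexes, confirm equal loading, and titrate the antibody.

- If synthetic 5hmC/5mC reproduces the increase, the antibody is sensitive to the opposite strand. This is the result I'd expect.
- If only enzyme-treated DNA is bright, suspect retained M.SssI or altered loading. Treat in solution, digest with proteinase K, purify and requantify before immobilising.

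While waiting for oligos, strip the unbiotinylated strand from treated and untreated samples with 0.1 M NaOH for a few minutes, then wash, neutralise and probe. Provided the biotin and 5hmC are on the same strand, the signals should converge, and both may rise because these antibodies generally prefer single-stranded DNA. Also confirm that your duplex without 5hmC really was methylated, using an anti-5mC dot blot after denaturation.

For future specificity controls, compare C, 5mC and 5hmC versions of the same single strand to test cross-reactivity, and use the duplex panel to test interference. For now, you can say that methylation alone gives no detectable signal, but you can't say that it doesn't interfere.

This matters for real samples, where losing methylation could look like losing 5hmC in a native assay. Denature the DNA before detection, or use beta-glucosyltransferase labelling if it must remain double-stranded, and confirm important global differences by LC-MS/MS.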